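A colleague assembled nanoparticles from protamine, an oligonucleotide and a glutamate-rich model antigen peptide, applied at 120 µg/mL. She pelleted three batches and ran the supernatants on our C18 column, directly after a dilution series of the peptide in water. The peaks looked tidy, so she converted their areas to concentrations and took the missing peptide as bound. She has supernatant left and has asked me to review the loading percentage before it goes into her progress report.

Repeat the measurement with 75 µg/mL protamine added to every standard and separated supernatant, and test for carry-over.

An acidic peptide can partly stay in the HPLC system and emerge in the next injection, particularly when protamine is scarce. Her standards contain none, whereas her supernatants contain leftovers. Losses from the standards would flatten the calibration, making free peptide look too high and loading too low. Even a gradient to 98% acetonitrile may not prevent this.

For the repeat, she should do the following.

1. Remove all particles before adding protamine, which could alter binding. Start with two spins of two hours at about 21,000 g and 4 °C, transferring the supernatant between them.
2. Make independent duplicates of at least four peptide concentrations in water.
3. Combine 190 µL of each standard or supernatant with 10 µL of 1.5 mg/mL protamine, and check that it stays clear.
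4. Run the C18 column with 0.075% TFA and roughly 3.5–66.5% acetonitrile over 15 minutes, reading at 215 nm. Inject standards first and last, and confirm that protamine separates from the peptide.
5. Calibrate with pre-spike concentrations, then calculate loading (%) as 100 × (1 − supernatant concentration / 120 µg/mL).

She should also inject her top standard with and without protamine, following each with a protamine-only blank. Peptide should be negligible in the blank after the spiked standard. Peak area should hold steady from the spike level to the highest total protamine she expects. If either test fails, she should try more protamine. Recovery of peptide added to a real supernatant completes the checks.

Cloudiness or coelution makes the spike unsuitable. For precipitation, she can try acidifying standards and separated supernatants before spiking, then revalidate. These checks matter because the support is qualitative and limited to one peptide on one system.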